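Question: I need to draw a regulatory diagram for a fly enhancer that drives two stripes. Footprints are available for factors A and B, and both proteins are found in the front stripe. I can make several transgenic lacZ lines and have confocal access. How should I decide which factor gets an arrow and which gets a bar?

Best answer: You have two inputs acting in the same place, so one may work by restraining the other. Removing the restraint then causes a failure that a second removal cures. Immunologists see this pattern when infected mice survive better without both major T cell subsets than without just one, possibly because a lone subset does damage.

For you, mutating A's sites might erase the front stripe by unleashing B, whose own site mutant looks normal or slightly dim. Singles would give A an unearned arrow and hide B's bar.

Draw nothing until you've tested whether the double mutant restores expression. Make wild type, both singles and the double, stain them together with a reference, and score each stripe separately. Where mutating A lowers expression, see what mutating B does in each background. If it raises expression in both, draw an ordinary repressor opposing an activator. If it does so only without A's sites, draw a bar from B to the enhancer and a bar from A onto that repression.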